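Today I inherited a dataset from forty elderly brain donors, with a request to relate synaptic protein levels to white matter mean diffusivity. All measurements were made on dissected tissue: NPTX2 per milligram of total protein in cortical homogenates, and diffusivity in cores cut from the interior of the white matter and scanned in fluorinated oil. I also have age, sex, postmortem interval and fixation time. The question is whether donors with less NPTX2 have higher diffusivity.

With spinal fluid and scans from living people, I would adjust for ventricular volume relative to head size, since large ventricles may dilute proteins and add fluid signal to white matter voxels. Here, both measurements come from dissected tissue. There is no spinal fluid concentration to dilute, and no ventricle borders the cores, so that adjustment is unnecessary.

I will regress diffusivity on NPTX2, age, sex, postmortem interval and fixation time, check the residuals, and report the slope and confidence interval as an association between tissue properties.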